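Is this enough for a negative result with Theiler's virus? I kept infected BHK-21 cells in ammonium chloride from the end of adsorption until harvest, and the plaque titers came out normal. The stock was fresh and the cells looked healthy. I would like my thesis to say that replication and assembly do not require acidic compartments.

Not yet. Constant exposure can give normal yields even when the identical dose, introduced mid-growth, slashes titer, RNA and capsids. The evidence for this is narrow, so test your own system.

Find the exponential phase on a one-step growth curve. Begin treating separate wells after adsorption and at closely spaced times before, during and after that phase. Change control media in parallel, harvest everything together and compare log10(treated/control). Claim independence only if all start times are ineffective and you have confirmed that the compartments were neutralized.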